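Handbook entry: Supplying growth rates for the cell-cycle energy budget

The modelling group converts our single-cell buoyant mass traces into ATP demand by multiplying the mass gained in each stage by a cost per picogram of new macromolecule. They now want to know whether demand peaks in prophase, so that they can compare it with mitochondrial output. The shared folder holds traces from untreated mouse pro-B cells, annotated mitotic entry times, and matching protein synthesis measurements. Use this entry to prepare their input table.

Do not send raw prophase slopes. Cells swell by roughly 10–20% in mitosis, and accompanying solutes, possibly ions, can register as mass. The model would price these as macromolecules and could invent a peak in demand. A simultaneous rise in translation does not exclude this.

1. Collect new traces with swelling inhibited, since this matters most. Weigh about every minute in vehicle or EIPA, a sodium–proton exchange inhibitor. Begin at 10 µM, added one to four hours before mitosis and maintained.
2. Confirm suppressed swelling by volume or density, and preserved G2 growth, because an ineffective or harmful dose misleads. Validate entry timing independently if its marker depends on swelling.
3. Fit the final 30 minutes of G2 and first 15 minutes of mitosis. Divide each slope by its window's mean mass to account for size. Use 4–10 minute sliding fits to keep the slowdown approaching metaphase outside the window.
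4. Compute each cell's mitotic-to-G2 ratio. Subtract the mean inhibited ratio from the mean vehicle ratio to estimate the swelling-associated contribution.
5. Check that EIPA leaves translation unchanged, since lost synthesis would also flatten the slope. Pulse both arms with O-propargyl-puromycin for ten minutes. Normalise cells positive for both phospho-histone H3 and cyclin A to G2 cells in the same sample. Avoid mitotic arrest, which suppresses growth.
6. If translation holds, send the inhibited rate as the better proxy for net biosynthesis, listing any swelling-associated excess and translation separately. An excess that survives verified inhibition makes a biosynthetic peak more plausible. If translation falls, mark the value unresolved.
7. Retain the near-zero accumulation around anaphase, because swelling does not explain it.

Tell the modellers that secretion is not corrected for and that EIPA also affects pH and macropinocytosis. Support for this control is limited to one inhibitor and one line. Repeat it for each stock, and never deduct a standard percentage.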